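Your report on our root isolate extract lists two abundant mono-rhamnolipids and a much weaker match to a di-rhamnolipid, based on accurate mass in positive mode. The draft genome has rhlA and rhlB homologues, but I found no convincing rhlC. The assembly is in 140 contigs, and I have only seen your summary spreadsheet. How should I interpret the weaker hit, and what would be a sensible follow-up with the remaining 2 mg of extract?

Treat the di-rhamnolipid as unconfirmed. My best bet is that the strain makes mono-rhamnolipids and the weak hit is an artefact or misassignment, since accurate mass supports only a formula. There are three possibilities:

- The ion may form in the source from abundant mono-rhamnolipid, probably when released rhamnose attaches to intact molecules. It would then track a mono peak exactly, whereas the corresponding real di-rhamnolipid normally elutes earlier on C18. Such an ion can also lose rhamnose in MS/MS, so that loss does not prove production.
- It may be an unrelated compound or carryover, which fragmentation and blanks should expose.
- It may be a real minor product. A 140-contig assembly could miss rhlC, and in Pseudomonas aeruginosa that gene lies well away from rhlAB.

Before using any extract, ask us for overlaid extracted ion chromatograms of all three hits, with the blanks, mass errors and adduct assignments. The spreadsheet alone cannot settle this, but those traces may. If the weak hit shares its apex and shape with the mono that has the same chains, provisionally count them as one mono-rhamnolipid and list the heavier ion as a probable artefact. We can check whether pure mono at a similar concentration gives that ion in our source.

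If a separate peak remains plausible, dissolve the extract in methanol at 1 mg/mL, set aside 100 µL, and store the rest dried at -20 °C. Run 10 and 100 µg/mL dilutions by negative-mode LC-MS/MS on C18, using a water and acetonitrile gradient with 5 mM ammonium acetate. Include an extracted medium blank, and inject a di-rhamnolipid standard last to avoid carryover. For the common C10-C10 congeners, target m/z 503.323 for mono and 649.380 for di, which should give a fragment at 479.

A peak resolved from mono that matches the standard's retention time and fragments, and stays single after spiking, would be convincing. If only the spiked sample shows the peak, report di-rhamnolipid as not detected at that level. I would skip NMR, as there is too little of the minor component.

Meanwhile, search the assembly with tblastn using both Pseudomonas and Burkholderia RhlC, and check the unassembled reads. Long-read sequencing is worthwhile mainly if the compound is confirmed and the gene is still missing.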